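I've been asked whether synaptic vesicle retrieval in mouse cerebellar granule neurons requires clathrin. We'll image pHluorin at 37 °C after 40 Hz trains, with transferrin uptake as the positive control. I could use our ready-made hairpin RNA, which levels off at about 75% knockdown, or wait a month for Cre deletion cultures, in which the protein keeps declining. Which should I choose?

Most people would worry that room temperature distorts retrieval, but we're imaging at 37 °C.

What concerns me is that one method leaves a permanent remainder. Where a cell stocks much more of something than a task requires, the task proceeds through heavy losses. Yeast import proteins into peroxisomes normally with about a tenth of their usual carrier, Pex7, despite needing it. The hairpin's surviving quarter could similarly keep retrieval going, and I'd wrongly declare clathrin unnecessary.

In hippocampal neurons, that much clathrin can support nearly normal retrieval even though transferrin uptake is largely lost, while an eighth brings collapse, warm or cool. The literature is divided, and for granule cells I only have a suspicion to test. I'll wait for Cre. I'll sample daily from roughly 70% loss to 90% or more, quantify clathrin staining against neighbours without Cre, and plot uptake and retrieval against it. If retrieval fails, restoring wild-type clathrin should rescue it.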